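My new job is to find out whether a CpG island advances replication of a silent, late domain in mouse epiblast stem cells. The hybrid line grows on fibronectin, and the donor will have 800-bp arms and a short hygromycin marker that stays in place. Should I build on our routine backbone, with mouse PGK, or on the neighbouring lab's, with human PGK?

Either way I will be inserting two things and crediting the outcome to one. When a helper component is active at the site of measurement, its effect gets folded into the answer. Here the marker could move replication earlier, probably by transcriptional elongation, and I would wrongly credit the island.

I would have guessed that the native promoter was gentler. In mouse ES cells, however, mouse PGK on a short marker can advance a late locus, while human PGK leaves that locus and nearly all other tested sites alone. For epiblast cells, that is only grounds for suspicion.

I will take the human PGK backbone, confirm the promoter by sequence, and keep its transcript short, terminated and clear of long genes. A cassette-only line at the same site should show no advance beyond replicate variation. If it shifts, I will excise the marker before measuring.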